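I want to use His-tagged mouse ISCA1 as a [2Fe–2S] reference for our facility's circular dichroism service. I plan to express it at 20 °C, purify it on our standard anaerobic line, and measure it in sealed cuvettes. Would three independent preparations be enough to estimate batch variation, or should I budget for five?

Best answer: All your replicates would share a default procedure that hasn't been tried on this protein. Replication measures scatter, but can't expose a loss built into the method.

Anaerobic purification, though fine for ISCA2, can precipitate ISCA1, which can nevertheless stay soluble and nearly fully loaded in air. Your batch variation might mostly reflect aggregation. The cause is unknown and other labs report mixed outcomes, so check locally.

Before fixing the number, spend one pellet on parallel aerobic and anaerobic purifications in identical buffers. Sealed measurements don't commit you to either. Compare absorption spectra first, because air can change a cluster that remains bound. If they diverge, stay anaerobic; otherwise choose by soluble, loaded yield. If only air gives material, confirm its cluster type independently, for example by whole-cell Mössbauer. Then make your five batches by the chosen route.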